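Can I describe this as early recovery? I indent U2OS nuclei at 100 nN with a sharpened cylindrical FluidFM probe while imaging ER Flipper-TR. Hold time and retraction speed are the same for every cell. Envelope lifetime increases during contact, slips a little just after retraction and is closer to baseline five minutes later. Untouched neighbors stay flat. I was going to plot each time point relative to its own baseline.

Lifetime after retraction reflects both recovery and any stress caused by the probe leaving. That matters with deeply inserted pyramids, whose removal can push ER and envelope readings above their in-contact values. You used a sharpened cylinder, which loads more locally and typically leaves lifetime level or slightly lower on exit, as yours does. So go ahead with your plot. Subtract each cell's baseline, keep the regions separate and describe the decline as partial recovery. Since the dye senses lipid packing, call it consistent with easing tension.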